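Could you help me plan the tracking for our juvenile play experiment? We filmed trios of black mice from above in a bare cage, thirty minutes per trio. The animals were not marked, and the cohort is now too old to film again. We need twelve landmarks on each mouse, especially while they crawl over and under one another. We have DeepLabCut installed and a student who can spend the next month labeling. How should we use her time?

Use it to make the mice distinguishable on video, then train a single-animal project with separate body parts for each mouse. A month of labeling for multi-animal mode would probably leave gaps during play. That mode must group points into bodies and follow them over time, which breaks down in contact even with much more training data.

1. Run a multi-animal tracker as a first pass, with about six points per mouse. Tracking only two can fail.
2. Review the tracks and correct identity swaps.
3. Draw two of the tracked points per mouse onto the video, using cyan, yellow and magenta for the three individuals. Having roughly three quarters of the markers right may be enough. Use these marked videos for both training and prediction.
4. Create a new project with `multianimal=False` and 36 body parts, such as `cyan_snout`, `yellow_snout` and `magenta_snout`. This is the step that matters most, because every named point now gets a prediction with its identity attached. Connect the skeleton only within mice.
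5. Label all three by marker color in each chosen frame, with plenty of play contacts.
6. Train, then add about 200 frames per round until held-out accuracy stops rising. Budget for several hundred.
7. Hand-label unseen crowded and uncrowded scenes. Call a prediction correct if it has the right mouse and landmark and falls within a tolerance suited to your analysis.
8. Calculate correct points over all hand-labeled points, and correct points over predicted points. Decide by the first, since the second ignores gaps.
9. Count misplaced points, wrong landmarks and wrong identities separately, as the first two can increase. Flag jumps and implausible body lengths, and delete intervals when a mouse is absent, because it will still receive coordinates.

Expect the benefit mainly during contact. Support is limited and does not cover newer crowd-specific models, so check one trio before processing the rest.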